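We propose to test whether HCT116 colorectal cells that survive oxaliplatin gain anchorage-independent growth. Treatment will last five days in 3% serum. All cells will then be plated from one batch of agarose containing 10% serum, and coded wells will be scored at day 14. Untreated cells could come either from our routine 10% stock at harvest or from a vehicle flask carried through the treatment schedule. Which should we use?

Subjective colony scoring is the usual objection, but your coded wells answer it. My concern is that the candidates reach one assay by different routes. A shared final medium doesn't reset cells, since states acquired during growth can persist. Microbiologists meet this with Acinetobacter, which lays down much more biofilm from an unshaken starter than from a shaken one diluted to match.

Serum is your version of the shaking. Stock cells would differ from survivors in feeding as well as drug, and their stronger growth could conceal a drug effect. The vehicle flask is therefore the better choice, although alone it could exaggerate the gain.

The precedent is LS174T, another colorectal line, which all but stops forming colonies after five days in 3% serum, even when the agar supplies 10%. The cause is unknown, and HCT116 may differ. Please pilot untreated cells after five days at each level, plating equal viable numbers in triplicate. If they perform alike, the matched pair is enough. Otherwise, keep the vehicle flask and add a 10% control seeded on the same day, ideally with its own drug arm. Report treated minus untreated efficiency within each serum level, because ratios become unstable when controls approach zero.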